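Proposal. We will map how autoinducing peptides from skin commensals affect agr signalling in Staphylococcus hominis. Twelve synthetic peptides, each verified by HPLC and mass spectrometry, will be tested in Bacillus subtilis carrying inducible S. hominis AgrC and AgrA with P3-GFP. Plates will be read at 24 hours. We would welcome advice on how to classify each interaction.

Review. Peptide quality would be the customary objection, but your analytical checks answer it. My concern is that the measurements come from one species and the conclusions are about another. A relocated receptor doesn't always respond as it did at home. If yours is stimulated by peptides that natively block it, the map will show cooperation where there is interference.

For S. hominis this is only a suspicion. However, AIP-III, a native inhibitor of S. aureus AgrC-I, gives about 70% of the cognate response when that receptor is in B. subtilis. This is unexplained, and the peptides known to reverse are natural AIPs or close analogues, much like your panel.

First measure the window between induced vehicle and saturating cognate peptide, since basal AgrA activity can shrink it to about twofold. Titrate the inducer if needed. Then test all twelve both alone and against the cognate peptide. Label any that raise the signal alone but lower it in competition as partial agonists in the receiver, and confirm each important interaction in an S. hominis reporter before it goes on the map.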